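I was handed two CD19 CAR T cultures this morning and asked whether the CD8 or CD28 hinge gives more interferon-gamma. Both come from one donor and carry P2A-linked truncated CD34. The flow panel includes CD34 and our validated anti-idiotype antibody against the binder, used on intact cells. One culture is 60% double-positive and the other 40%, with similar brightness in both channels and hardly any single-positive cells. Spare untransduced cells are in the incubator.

I will bring both cultures to 40% positive by mixing two parts of the 60% culture with one part untransduced cells. That gives each well the same number of effectors and the same total number of T cells.

Can I trust those percentages? They would be doubtful if CD34 were my only evidence, because a linked marker can accumulate while one construct's CAR is nearly absent. With an unstainable binder, I would run an anti-CD3ζ blot before mixing anything. Here, though, the anti-idiotype antibody detects the receptor itself on the cell surface. The CD34-positive cells carry it at similar levels in both cultures. A blot of total protein would add nothing I need for this decision.

For a 1:1 effector-to-target ratio with 20,000 targets, I need 20,000 divided by 0.40, or 50,000 total T cells per well. I will include untransduced T cells with targets, and each CAR culture without targets, to measure background release. Then I can collect the supernatants tomorrow and compare the hinges as planned.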